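Dear student,

A treatment that alters any step in producing a signal will seem to alter the process you meant to watch. Consider ACAT, an enzyme that attaches fatty acids to cholesterol. Its recovery from an inhibitor is often followed by feeding cells labelled fatty acid. But cholesterol piles up nearby during inhibition, so labelling surges afterwards and overstates recovery. Assaying extracts with a fixed excess of cholesterol removes that dependence.

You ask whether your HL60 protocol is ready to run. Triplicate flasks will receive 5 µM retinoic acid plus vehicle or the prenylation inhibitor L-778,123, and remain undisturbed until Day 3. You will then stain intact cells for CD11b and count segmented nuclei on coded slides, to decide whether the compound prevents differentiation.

Just as labelling needs cholesterol as well as enzyme, staining needs delivery to the membrane as well as an active gene. Change the extra requirement and the signal moves regardless. Delivery uses prenylated proteins, so where the ACAT assay reads high, yours should read low. That explanation is only probable, but continuous L-778,123 does suppress both surface CD11b and segmentation in cells that are still differentiating. Your slides would appear to corroborate a block that isn't there.

Make two changes first. Since you cannot standardise delivery as one can cholesterol, look upstream, and let Day 3 ITGAM, ITGB2 and JAML transcripts decide. Add untreated and compound-only flasks as baselines. Then duplicate both retinoic acid arms, moving the duplicates to fresh medium without either agent after washing at 24 hours. This lets surface markers and respiratory burst emerge, though segmentation stays absent. Report a block only if transcript induction also fails in viable cells.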